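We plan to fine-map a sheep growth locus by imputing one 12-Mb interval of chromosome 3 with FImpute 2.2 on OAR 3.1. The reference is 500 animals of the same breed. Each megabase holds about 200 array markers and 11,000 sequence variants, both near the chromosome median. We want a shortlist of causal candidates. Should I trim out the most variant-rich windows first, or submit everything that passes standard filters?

The thing to ask of any gap-filling job is whether some part has far more to predict, and far less to go on, than the rest. In such places the markers probably can't distinguish haplotypes. Accuracy drops, and FImpute can abort altogether, as it can over 70–74 Mb of sheep chromosome 10.

That trouble involves a local shortage of array markers, usually with an excess of sequence variants. Your counts show neither. Every megabase is ordinary on both measures, and nothing outside the interval enters the run.

Submit everything that passes your standard filters. Your richest windows are just the upper end of normal variation, and trimming them could discard the mutation you're looking for. Impute the interval whole, and build your shortlist in the usual way.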